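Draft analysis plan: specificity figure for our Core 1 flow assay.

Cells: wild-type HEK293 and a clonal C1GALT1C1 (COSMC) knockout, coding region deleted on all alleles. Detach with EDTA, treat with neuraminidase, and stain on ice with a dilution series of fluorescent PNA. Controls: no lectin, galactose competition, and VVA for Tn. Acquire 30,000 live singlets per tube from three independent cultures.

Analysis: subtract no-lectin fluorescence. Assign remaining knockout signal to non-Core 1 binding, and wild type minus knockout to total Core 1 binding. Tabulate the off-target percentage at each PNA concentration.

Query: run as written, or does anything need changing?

The standard expectation is that deleting COSMC inactivates T-synthase, leaving Tn in place of Core 1, so any remaining PNA binding is off target. Could that remainder be real Core 1 instead?

A complete deletion in a clone rules out a partly functional COSMC allele and makes contaminating wild-type cells unlikely. But COSMC is the chaperone, and the enzyme gene, C1GALT1, is intact. If a small fraction of enzyme folds unaided, it meets abundant Tn acceptor in the Golgi. Neuraminidase would uncover the resulting Core 1, and multivalent PNA could give appreciable signal from it, especially at concentrations where wild-type staining is levelling off.

Would the controls reveal this? Galactose competes with PNA binding to both Core 1 and other galactosides, so it cannot separate them. Strong VVA staining shows that Tn is plentiful without showing that Core 1 is absent. Staining on ice and gating live cells limit uptake and dead-cell artefacts, but leave this ambiguity untouched.

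True off-target binding is also plausible, since desialylation exposes galactose on glycolipids and N-glycans. I expect the knockout to lose most of its Core 1, and I am unsure how much survives. Still, this figure interprets precisely the small remainder, so even slight synthesis could inflate the off-target percentage considerably while making the subtraction underestimate total Core 1 binding.

I would therefore add a C1GALT1 knockout, ideally made in the COSMC clone, and run it through the same neuraminidase treatment and titration. Any further fall in staining would indicate residual Core 1, while matching curves would validate the original baseline. The staining can run as written, but I would calculate the off-target percentage from the enzyme knockout and label the difference from wild type as C1GALT1-dependent binding, which also includes Core 2 structures.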